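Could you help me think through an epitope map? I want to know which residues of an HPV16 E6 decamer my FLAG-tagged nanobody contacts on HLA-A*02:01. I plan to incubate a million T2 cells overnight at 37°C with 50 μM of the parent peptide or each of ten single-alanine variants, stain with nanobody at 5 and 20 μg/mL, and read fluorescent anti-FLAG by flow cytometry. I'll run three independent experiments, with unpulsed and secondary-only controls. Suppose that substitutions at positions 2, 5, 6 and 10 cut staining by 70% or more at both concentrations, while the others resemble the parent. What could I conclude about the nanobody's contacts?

Positions 2 and 10 are the primary anchors of a decamer on HLA-A*02:01. Their side chains sit in the B and F pockets, largely out of a nanobody's reach, and alanine at either usually weakens binding to the groove. On T2 cells, surface HLA-A2 depends strongly on stabilisation by peptide, so these variants could lose staining simply because fewer complexes are present.

Could 50 μM overnight compensate? It can rescue a modest loss of affinity, but unstable complexes keep dissociating at 37°C and during washing, so a 70% drop is quite plausible. Neither a second nanobody concentration nor your unpulsed and secondary-only controls would distinguish this from a lost contact.

You could therefore conclude that all four residues matter for staining, but not that all four touch the nanobody. Positions 2 and 10 most likely reflect poor loading. Positions 5 and 6 are your best contact candidates because the middle of a decamer usually bulges outward, although central residues can also affect peptide binding or conformation. The unaffected positions could still contribute backbone or weak side-chain contacts.

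Stain parallel samples for every variant with the HLA-A2 antibody BB7.2, and compare the increase over unpulsed cells with that for the parent. A variant that stabilises HLA-A2 normally but loses nanobody staining identifies a residue needed for recognition. One that fails to stabilise it tells you little about contact.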